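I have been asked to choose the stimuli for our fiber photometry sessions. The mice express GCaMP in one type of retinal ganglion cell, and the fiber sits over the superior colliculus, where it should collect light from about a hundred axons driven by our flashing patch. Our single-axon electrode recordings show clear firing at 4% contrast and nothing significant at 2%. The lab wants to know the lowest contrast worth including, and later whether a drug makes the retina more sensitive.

My instinct is to stop at 4%, but that treats the fiber as a poor electrode. It actually sums a hundred axons on every flash, so a fraction of a spike apiece could show up. Averaging our handful of recordings samples far fewer cells.

I need a plausible rate increase at 2%, Δr, from the confidence interval and the contrast curve, plus the trial-to-trial standard deviation, σ. Detectability for N axons is then d′ = Δr√N/σ. If Δr were 2 Hz and σ were 8 Hz, one axon would give 0.25 and a hundred would give 2.5.

So 2% stays in. My figure is a ceiling, because retinal neighbors share noise and the optics add more. I have no direct evidence for this preparation, so I will bracket that contrast, average repeats within each mouse, and require a signal that beats blank trials and grows with contrast.

For the drug, I will still need spike curves with and without treatment. It could alter calcium in the terminals while leaving retinal firing untouched.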